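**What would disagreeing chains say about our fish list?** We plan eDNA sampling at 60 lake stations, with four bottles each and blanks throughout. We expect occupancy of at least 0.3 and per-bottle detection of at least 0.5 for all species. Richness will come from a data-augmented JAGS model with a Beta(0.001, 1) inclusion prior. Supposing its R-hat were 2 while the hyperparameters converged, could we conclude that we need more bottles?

**Best answer:** Contamination is the usual eDNA suspect, but your blanks are there to catch it. The weak step is treating a measure of how a sampler moves as a measure of how much the data know. Chains can disagree despite abundant information if changing one variable requires many others to line up first.

In your model, a fish's inclusion indicator can change only when it is assigned to no station. This is probably the bottleneck, though that remains untested. By your figures, the chance of overlooking a species is at most about 0.72^60, a few in a billion. You would be buying bottles to fix a computing problem.

So no. In this JAGS setup, richness gets its worst R-hat, above 1.5 and sometimes infinite, from nearly complete surveys, whose indicators barely move. Too little sampling tends instead to give wide, often inflated estimates. I'd suspect that eDNA behaves likewise, and you can check. Average the probability of missing a species over the fitted occupancy and detection distributions, restart with different numbers of undetected fish included, and plot richness by chain. A negligible missed fraction with long flat traces would point to sticking, which you should report with the estimate, giving the hyperparameter diagnostics separately.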